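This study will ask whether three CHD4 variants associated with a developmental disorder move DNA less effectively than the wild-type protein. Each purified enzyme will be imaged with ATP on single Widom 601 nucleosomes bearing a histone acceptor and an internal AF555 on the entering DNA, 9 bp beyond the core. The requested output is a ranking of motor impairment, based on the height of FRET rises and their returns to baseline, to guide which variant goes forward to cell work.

Raw rise height will not serve as the motor score. On this substrate, wild-type CHD4 binding yields about half the rise obtained with ATP, so a variant that binds but cannot move DNA could appear partly active. The analysis will proceed in five stages.

First, we will assess the substrate. This entry dye reduces sliding by CHD4, but outcomes differ between laboratories, so we will measure its effect on our preparation. Matched nucleosomes with and without the dye will be remodelled together, separated on a native gel and visualised with the same stain. A reproducible reduction will be reported as label interference.

Second, whatever the gel shows, every protein will be recorded without nucleotide, with non-hydrolysable AMP-PNP and with ATP. Nucleosome-only recordings will document signal stability, but cannot serve as the reference because they leave out binding.

Third, we will subtract each protein's control rise from its rise with ATP, reporting the difference against both controls. Only this excess will be attributed to hydrolysis. Each variant will be compared with its own controls.

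Fourth, returns to baseline will be tabulated but excluded from the score. With wild-type enzyme they follow roughly two thirds of rises, with or without ATP, so we will derive neither reversal rates nor travel distances from them.

Fifth, productive sliding will be followed on nucleosomes labelled at a linker-free exit end, where sliding lowers FRET and CHD4 binding alone does not alter it. We will not substitute an end label on a 9 bp linker, which still gives binding-induced rises and resets. Exit measurements describe DNA leaving the core and cannot stand in for entry measurements, so the two will be presented separately.

The variant for cell work will be chosen on its loss of hydrolysis-dependent entry signal and of productive sliding relative to wild type.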